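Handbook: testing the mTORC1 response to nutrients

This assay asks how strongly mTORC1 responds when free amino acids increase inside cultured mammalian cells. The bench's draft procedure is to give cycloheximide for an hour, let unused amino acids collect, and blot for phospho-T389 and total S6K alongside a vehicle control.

1. Omit cycloheximide. It stops replacement of NPRL2, a subunit of the mTORC1 inhibitor GATOR1, so activation cannot be credited solely to amino acids. Overexpressed, tagged NPRL2 halves in roughly 15 minutes, although native protein may last longer.
2. Withdraw amino acids for 50 minutes, restore them for 10, and compare phospho-T389/total S6K with mock-treated starved cells. This raises amino acids without a translation inhibitor.
3. If blocking translation is essential, follow NPRL2, amino acids and phosphorylation together. Unless both rises precede NPRL2 loss, report only a response to translation inhibition.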